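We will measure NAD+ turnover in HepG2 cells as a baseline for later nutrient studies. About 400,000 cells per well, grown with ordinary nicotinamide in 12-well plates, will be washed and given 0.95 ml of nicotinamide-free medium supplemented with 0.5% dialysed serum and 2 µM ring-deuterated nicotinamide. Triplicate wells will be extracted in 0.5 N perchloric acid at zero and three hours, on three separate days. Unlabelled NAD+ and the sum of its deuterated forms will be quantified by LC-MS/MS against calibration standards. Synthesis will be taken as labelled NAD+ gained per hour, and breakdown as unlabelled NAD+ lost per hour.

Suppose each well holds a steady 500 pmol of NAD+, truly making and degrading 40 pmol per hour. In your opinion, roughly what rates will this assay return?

The first thing I'd check is how much newly made NAD+ gets degraded before you extract it. Your pool turns over at 40/500, or 0.08 per hour. If it is well mixed and the precursor is fully labelled, unlabelled NAD+ falls exponentially to about 393 pmol at three hours, while labelled NAD+ rises to about 107 pmol. Dividing by three gives about 36 pmol per hour in each direction, an underestimate of 11%. This would become serious only if the incubation approached the pool's half-life of nearly nine hours.

Next is recycling. Breakdown releases unlabelled nicotinamide, and salvaging it would hide both synthesis and breakdown. However, you supply 1,900 pmol of tracer, against roughly 107 pmol released by the end, so the average dilution is about 3%. Washing and using dialysed serum should leave little additional unlabelled material. To halve your rates, about half of the precursor would need to be unlabelled, which would require the cells to retain their own nicotinamide strongly. Since it crosses membranes readily on this timescale, that is unlikely. The cells also consume only about 6% of the tracer, so the supply holds up.

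Finally, redox cycling can exchange away the deuterium at position 4 of the nicotinamide ring. That would matter if you followed only the fully deuterated species, but the other ring deuteriums remain and you are summing the labelled forms.

I would expect roughly 35 pmol per hour per well for both synthesis and breakdown, about 10 to 15% below the true 40, with total NAD+ steady at 500 pmol. That is a sound baseline. You can remove most of the small bias by taking the rate constant as minus the natural log of the unlabelled fraction remaining, divided by three hours, and multiplying it by the pool size.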